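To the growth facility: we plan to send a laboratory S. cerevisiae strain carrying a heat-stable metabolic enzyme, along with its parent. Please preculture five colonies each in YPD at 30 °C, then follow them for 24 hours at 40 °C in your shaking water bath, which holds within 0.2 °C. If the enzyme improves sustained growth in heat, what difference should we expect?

Temperature drift is the usual worry, but your chosen bath is steady enough. We are more concerned that measurement begins the moment conditions change, since a physiological state can outlast its surroundings. Rat fat taken from fasted donors, for example, can ignore a hormone that fat from fed donors responds to in identical dishes, probably because a signalling protein is scarce.

Your equivalent of the donor's history is the 30 °C preculture, which may equip both strains alike for their first hot divisions. The curves could therefore overlap, making a useful enzyme look worthless.

A benefit can take a day or two to emerge, though evidence on that timing is thin. We suggest about seven passages at 40 °C, resetting each of the ten lineages to OD600 0.1 in fresh YPD every 24 hours. We would continue through any early ties, and compare 24-hour densities once they stop drifting.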